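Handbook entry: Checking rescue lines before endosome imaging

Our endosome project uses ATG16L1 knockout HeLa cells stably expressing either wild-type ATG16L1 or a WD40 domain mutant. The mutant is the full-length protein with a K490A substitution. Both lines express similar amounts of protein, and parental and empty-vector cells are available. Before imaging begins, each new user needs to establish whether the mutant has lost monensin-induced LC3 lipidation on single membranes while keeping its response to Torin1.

Use the ordinary endpoint comparison for these lines.

1. Read the construct map, because the kind of mutation determines the design. The seven WD40 repeats close into one propeller. Deleting one can nearly abolish canonical lipidation and prevent FIP200 binding even though the binding site remains. Deleting the whole domain is milder, but can delay induction by hours and suppress basal turnover. K490A keeps all seven repeats, so the extended workup for deletions is unnecessary.

2. Plate parental, empty-vector, wild-type and K490A cells at equal density. The empty vector defines background. The parental cells show whether the wild-type rescue behaves normally, since excess ATG16L1 can inhibit autophagy.

3. Treat each line with vehicle or Torin1 for three hours, with and without bafilomycin for the final two. Bafilomycin preserves LC3-II that lysosomes would otherwise destroy.

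4. Blot for LC3 and a loading control. Calculate flux as normalized LC3-II with bafilomycin minus normalized LC3-II without it, because a lone band reflects both production and destruction.

5. Treat separate wells with vehicle or monensin, and score LC3 recruitment to endolysosomal membranes. Leave bafilomycin out of these wells because it inhibits this response. Use imaging because monensin also blocks autophagosome clearance, which complicates a blot.

6. Repeat on three separate days to gauge variation, and read the results directly. If K490A matches wild-type Torin1 flux but recruits little LC3 after monensin, record a selective single-membrane defect and begin the project.

The evidence on deletions comes from tagged constructs in HeLa cells, and laboratories disagree about how much whole-domain removal matters. Anyone who later adds a deletion line should check its timing and basal turnover for themselves. For the present pair, the steps above answer the question.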